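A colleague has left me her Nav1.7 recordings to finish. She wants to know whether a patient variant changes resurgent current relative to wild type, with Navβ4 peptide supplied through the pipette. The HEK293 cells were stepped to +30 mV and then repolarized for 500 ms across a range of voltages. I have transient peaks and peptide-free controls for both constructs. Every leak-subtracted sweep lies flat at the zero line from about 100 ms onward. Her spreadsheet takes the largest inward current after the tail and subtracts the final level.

The end of a repolarizing step is a fair baseline as long as no other current has grown in since the resurgent peak. That condition fails in Nav1.9, where a sustained component, probably window current, builds over tens of milliseconds. There it can win the peak search or cause too much to be subtracted, so the early hump has to be measured alone.

These sweeps all sit at zero for their last 400 ms, including those from the variant. There is no sustained current to distort either number, and I can keep her spreadsheet as it is.

I'll use the peptide-free cells to mark the end of the tail, take the inward maximum over the rest of the step, and subtract the average of the closing 10 ms. Dividing by each cell's transient peak and multiplying by 100 gives the percentage. Then I'll plot it against voltage and compare variant with wild type, counting cells as replicates and showing the controls alongside them.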